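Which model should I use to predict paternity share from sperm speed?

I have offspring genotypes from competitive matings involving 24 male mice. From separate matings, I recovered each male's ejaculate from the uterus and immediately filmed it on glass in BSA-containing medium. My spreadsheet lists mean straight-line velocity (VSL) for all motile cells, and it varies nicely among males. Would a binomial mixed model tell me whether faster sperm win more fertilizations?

That model is reasonable, but your predictor may largely measure adhesion. BSA does not stop the majority of fresh ejaculated mouse sperm from clinging to glass by their heads, and trackers can still call them motile. Observed VSL is approximately free-swimming VSL multiplied by the proportion not permanently attached. Equally fast males could therefore look very different.

Reopen the videos and count beating cells whose heads stay put, even temporarily. If they are common, collect new recordings, because the few free cells may be unrepresentative.

For those, dip warm, clean slides and coverslips into melted agarose (0.5–1% in water), then drain and dry. Join them film to film with 100 µm spacers between, rehydrate in 37°C medium and drain again. Treat this surface as unproven until a fresh ejaculate, divided between it and ordinary glass, shows clinging down to around 10% or less with tails unaffected. Epididymal samples cannot demonstrate that.

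Refilm every male at the same short time after mating. Then model offspring sired out of total offspring against free-track VSL. Report each male's attached proportion, and check whether adding attached tracks changes the association.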